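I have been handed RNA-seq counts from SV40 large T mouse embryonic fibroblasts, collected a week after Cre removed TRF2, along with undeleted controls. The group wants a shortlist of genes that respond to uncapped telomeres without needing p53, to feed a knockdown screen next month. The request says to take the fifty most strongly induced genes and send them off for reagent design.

What would make these fifty independent of p53? Only the assumption that large T has switched it off. But large T binds the protein and leaves the gene in place, and a week of signaling from many exposed chromosome ends can probably outrun that restraint. I should expect p53 targets to be induced, with Cdkn1a possibly near the top. Taking the top fifty could fill the screen with the very genes they want excluded.

First I'll ask whether Trp53 is intact in this line. Then I'll rank all genes by signed test statistic and test the Hallmark p53 set for enrichment. Cdkn1a can rise by other routes, so I'll see whether Mdm2 and Gdf15 agree.

If the pathway is up, I'll label my list "induced by uncapping" and flag the known p53 targets. Removing them won't prove the remainder independent, because some will respond indirectly. For that claim we need the same deletion in a Trp53 knockout derivative, and I'll suggest testing the candidates there before anyone orders reagents.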